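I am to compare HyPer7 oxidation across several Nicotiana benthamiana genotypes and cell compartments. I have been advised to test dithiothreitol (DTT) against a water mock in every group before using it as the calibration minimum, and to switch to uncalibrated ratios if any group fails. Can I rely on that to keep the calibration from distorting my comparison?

Yes. The test shows whether DTT actually lowers the ratio, and the fallback removes DTT from the calculation altogether. That matters because DTT raises the ratio in NahG cytosol and plasmodesmata, and at plasmodesmata with targeted ascorbate peroxidase, so calibrating there understates oxidation. A drop establishes a working minimum, though not full reduction.

I will give matched leaves of several plants water or 10 mM DTT and read F488/F405 at three minutes. If every group clearly drops, I will calibrate. Otherwise, I will compare them all relative to wild-type mock.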